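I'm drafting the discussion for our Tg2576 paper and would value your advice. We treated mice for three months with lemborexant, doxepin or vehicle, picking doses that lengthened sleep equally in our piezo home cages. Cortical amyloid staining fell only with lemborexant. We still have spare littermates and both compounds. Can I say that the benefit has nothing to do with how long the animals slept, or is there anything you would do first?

That sentence has to wait, because your lemborexant mice may really have slept longer. Doxepin can leave mice quiet but awake, which piezo cages tend to credit as sleep. A modest rise in such mistakes can add around an hour daily, and vehicle controls won't reveal it.

Implant the littermates for EEG/EMG and record them in those cages. Give each all three treatments at your original doses and clock time, in balanced order with washouts.

Score wake, NREM and REM hourly. For each treatment and lighting phase, subtract EEG sleep from piezo sleep. Deduct each drug's excess over vehicle from its piezo gain. The evidence here is thin, so don't borrow anyone else's correction.

Above all, compare the drugs on EEG total and NREM sleep. If the confidence intervals exclude differences that matter relative to the gain, argue that duration alone is insufficient, allowing for depth. Otherwise, rematch doses by EEG. Meanwhile, report similar piezo estimates and leave duration, architecture and sleep-independent actions open.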